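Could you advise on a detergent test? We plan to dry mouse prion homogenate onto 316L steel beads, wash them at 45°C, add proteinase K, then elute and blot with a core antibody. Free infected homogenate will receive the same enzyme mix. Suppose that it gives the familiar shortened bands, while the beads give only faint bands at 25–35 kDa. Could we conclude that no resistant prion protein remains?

No. Dead enzyme is the obvious worry, but your trimmed homogenate would dispose of that.

What concerns me is that you would be recognising positives by a trait learned from specimens in a different state. Real cases that lack such a trait get rejected as a class, and the count comes out low. The pocket-finding program FTMap has this trouble: its cutoff from soluble proteins rejects many real drug pockets in membrane receptors, probably in part because other sites draw away its simulated probes.

Your borrowed trait is the 6–8 kDa drop in size. Insisting on it could lead you to approve a detergent that leaves infectious material behind.

Prion protein (PrP) digested while dried on steel can survive as weaker bands that haven't moved. The surface may shield the cleavage sites, though this is unproven and the evidence comes from one strain. Coat a second set of beads with uninfected homogenate, dry and wash them identically, and run both sets with and without 25 µg/mL proteinase K for 30 minutes at 37°C. Both must show clear PrP undigested. If digestion empties the uninfected lane while your faint bands persist, report them as resistant PrP. If the uninfected lane keeps signal, titrate the enzyme until it clears before judging the detergent.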